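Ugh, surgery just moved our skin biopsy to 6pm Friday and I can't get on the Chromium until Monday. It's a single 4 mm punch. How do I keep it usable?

I'd cryopreserve it in small pieces on Friday, then thaw and dissociate on Monday. That takes about half an hour and keeps your usual whole cell chemistry, though you'll lose some yield and most neutrophils.

1. Collect the punch into cold medium on ice. Tell the surgical team explicitly that it mustn't go into formalin.
2. Rinse in PBS, trim the fat and cut it into 1 to 2 mm pieces so the cryoprotectant penetrates.
3. Put these in 1 mL of cold CryoStor CS10, or 90% FBS with 10% DMSO, and leave on ice for 10 minutes.
4. Place the vial in a CoolCell or Mr. Frosty at minus 80 °C, where it can stay for the weekend.
5. On Monday, thaw quickly at 37 °C, dilute gradually into 10 mL of warm medium with 10% FBS, and wash twice, finishing without serum.
6. Run your usual skin digestion with DNase I, filter at 40 µm, and wash into PBS with 0.04% BSA.
7. Count with AO/PI, since skin debris confuses trypan blue. Aim for at least 80% viability, but only use dead cell removal below about 70% and if you have cells to spare.

If you can get 10x Flex reagents by Friday, mincing and fixing according to their tissue protocol is a good alternative, especially for fragile cells. Follow its storage instructions for the weekend. It's probe based, so it won't suit standard TCR sequencing or direct comparison with an existing 3′ series.

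Holding the punch intact at 4 °C in HypoThermosol is the fallback if nobody can process it, but I'd trust freezing more over roughly 60 hours. Snap freezing commits you to nuclei, which are awkward to get from skin.

Don't split such a small sample between methods. If you can get surplus skin beforehand, rehearse the freeze, thaw and digestion, and book Monday's Chromium slot for the afternoon to allow for digestion time.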